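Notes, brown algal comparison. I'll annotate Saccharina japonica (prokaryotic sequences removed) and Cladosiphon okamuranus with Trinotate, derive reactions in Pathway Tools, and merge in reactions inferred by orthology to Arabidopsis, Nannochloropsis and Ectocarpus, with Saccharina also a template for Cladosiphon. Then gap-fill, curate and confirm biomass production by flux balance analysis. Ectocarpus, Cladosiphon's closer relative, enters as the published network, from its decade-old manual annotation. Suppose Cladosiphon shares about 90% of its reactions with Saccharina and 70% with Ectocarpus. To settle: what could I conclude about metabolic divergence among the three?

The pattern runs against phylogeny, so I first ask whether my procedure could produce it unaided. Saccharina and Cladosiphon go through the same annotation software and databases, so they will tend to gain and miss the same reactions. Ectocarpus carries older evidence, different curation decisions and possibly obsolete reaction identifiers. An enzyme present in all three could easily appear in only the two new networks.

Orthology transfer adds to this. Saccharina donates reactions directly to Cladosiphon, and both receive them from Arabidopsis and Nannochloropsis. Ectocarpus donates too, but receives nothing back. Could that account for twenty percentage points? In a network of roughly 3,000 reactions, it would take about 600. Since one annotation can generate several reactions, that is quite plausible after a decade of database growth and several added templates. Producing biomass doesn't reassure me, because I gap-fill to achieve it and it tests only part of each network.

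I therefore couldn't conclude that Cladosiphon is metabolically closer to Saccharina, or that Ectocarpus has diverged. The likeliest reading is a large shared core, with the 90% versus 70% contrast mainly reflecting reconstruction method. I would rebuild all three with the same pipeline and database versions, transfer orthologues in every direction, and compare before gap-filling, expecting the contrast to shrink substantially. Any remaining absence would need a direct search of the genome before I called it a loss.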